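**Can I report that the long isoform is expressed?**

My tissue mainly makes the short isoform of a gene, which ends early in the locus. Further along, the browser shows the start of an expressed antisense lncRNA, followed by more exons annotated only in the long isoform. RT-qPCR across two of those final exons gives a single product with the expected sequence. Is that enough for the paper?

You could end up reporting a long mRNA that is barely there. An antisense promoter can also drive a sense RNA that splices an unannotated first exon onto those final exons, giving exactly your product. This happens at mouse cardiac Trdn, though other loci need their own check.

Redesign with the forward primer upstream of the lncRNA's promoter, in the host gene's direction, and cross a splice junction that the short isoform lacks. Treat the final exons as shared unless stranded RNA-seq or 5′ RACE from your tissue shows otherwise.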